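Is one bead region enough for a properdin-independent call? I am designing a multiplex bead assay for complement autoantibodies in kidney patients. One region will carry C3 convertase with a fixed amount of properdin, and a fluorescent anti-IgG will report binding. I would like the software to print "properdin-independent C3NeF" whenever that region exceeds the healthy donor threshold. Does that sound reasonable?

Binding alone cannot justify that wording. In the plate ELISA, 2 µg/mL properdin only partly lowers binding, so most sera that stabilize convertase solely under properdin blockade still score positive. An ordinary whole-serum functional test overlooks them.

Whether your beads share this behavior needs checking. Run several bead-positive sera in a hemolytic stabilization assay with and without Salp20, which blocks properdin. Independence requires activity in both, and any serum active only with Salp20 disproves your rule. Use properdin titrations as supporting evidence, and have the software print "convertase binding detected, subtype undetermined."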